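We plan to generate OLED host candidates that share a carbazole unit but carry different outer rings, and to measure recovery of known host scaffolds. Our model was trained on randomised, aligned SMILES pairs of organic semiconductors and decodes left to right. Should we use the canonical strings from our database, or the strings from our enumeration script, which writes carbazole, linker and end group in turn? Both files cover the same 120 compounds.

Your files hold identical information in different sequences, and a sequential model needn't treat them alike. If its training targets often repeat the first stretch of their inputs, it has probably acquired a habit of holding that stretch fixed and experimenting further along.

A canonical string may well begin in an end group. The model could then conserve the very ring you hoped to vary while rebuilding the carbazole, so that fewer known hosts turn up. This is an extrapolation from thin evidence on drug-like ligands, so treat it as a suspicion for semiconductors.

I would take the script's strings, because the shared core should come first. Verify that they really finish the carbazole early, as a linker written as a branch can interrupt it. Where that happens, shuffle the atom order and choose the version that completes the core soonest. Then run ten compounds from each file, sampling at temperature 1.2 with your intended budget. If the effect carries over, carbazole retention and scaffold recall should both be higher with the core-first file, and you can use it for all 120.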